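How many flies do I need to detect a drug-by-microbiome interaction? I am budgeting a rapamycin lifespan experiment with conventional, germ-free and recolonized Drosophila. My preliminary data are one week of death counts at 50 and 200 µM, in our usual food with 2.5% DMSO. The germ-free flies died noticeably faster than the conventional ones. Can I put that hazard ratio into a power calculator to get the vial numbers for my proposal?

That ratio may mostly reflect your solvent. Without microbes, adults can die from 2.5% DMSO at which conventional flies do fine. You could be powering for an artifact that also buries any rapamycin benefit, and neither extra vials nor a no-solvent arm would uncover the true dose response.

Get new preliminary data at 0.25% in all three groups. Use stock = dose / 0.0025, which means 20 and 80 mM, at 250 µL per 100 mL of food. If the stronger stock does not dissolve fully before filtering, lower that dose.

Start by comparing vehicle with no-solvent food in germ-free flies, sexes apart, on your diet and ideally for the full lifespan. Evidence for 0.25% is narrow, so verify it. Then carry both controls in every group. Recolonized flies are not automatically tolerant. If vehicle costs any group survival, reduce it everywhere and repeat.

Once the controls agree, estimate each group's drug-versus-vehicle hazard ratio. The interaction is the ratio of those ratios. Power for the smallest interaction you care about, using the new baseline survival and vial-to-vial variation.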